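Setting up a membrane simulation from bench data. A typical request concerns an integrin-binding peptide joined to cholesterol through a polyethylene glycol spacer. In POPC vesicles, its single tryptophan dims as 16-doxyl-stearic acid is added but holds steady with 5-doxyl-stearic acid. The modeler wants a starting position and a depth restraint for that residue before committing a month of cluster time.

1. Supply no restraint from these data. The mobile 16-doxyl group probably snorkels up to the interface, where it can quench an exposed tryptophan. Using its nominal depth could hold the residue 1–2 nm too deep throughout the run.

2. Test accessibility, since burial excludes acrylamide. Excite at 290 nm and titrate acrylamide with and without vesicles. Fit unquenched over quenched intensity to I₀/I = 1 + Ksv[acrylamide]. Retaining roughly 60% or more of the buffer Ksv favors exposure. An untagged control reveals decreases unrelated to anchoring.

3. Compare spectra, because burial usually makes emission bluer and brighter. A peak remaining near 350 nm suggests water contact.

4. Establish binding through a saturating change in the 455/525 nm excitation ratio of di-8-ANEPPS-labeled vesicles, read at 670 nm. Free peptide would also appear exposed.

5. If the peptide is bound and accessible, start with cholesterol inserted and tryptophan unrestrained at the headgroups. Start it buried only if strong protection and spectra agree.

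6. Check that both doxyl probes incorporated. Snorkeling is inferred from one peptide family and does not fully explain the silent 5-doxyl probe.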